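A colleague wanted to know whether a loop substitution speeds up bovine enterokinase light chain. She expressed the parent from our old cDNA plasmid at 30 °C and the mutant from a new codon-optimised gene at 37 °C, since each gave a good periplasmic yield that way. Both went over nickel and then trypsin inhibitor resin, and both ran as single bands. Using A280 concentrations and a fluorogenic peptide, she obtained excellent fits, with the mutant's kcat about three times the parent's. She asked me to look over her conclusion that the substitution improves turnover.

The conclusion does not follow yet, because she changed the codons and the growth temperature along with the residue. In a disulphide-rich protease that struggles to fold, those two things can move apparent kcat severalfold with no amino acid change at all. The inhibitor column is no guarantee against this. An impaired molecule may still bind, and A280 then counts it as working enzyme.

Her present values should be labelled apparent, with a statement that the mutation is confounded with expression conditions. I recommended repeating the work as follows.

1. Introduce the substitution into the parent's plasmid, leaving every other codon alone.
2. Purify the parent from cultures at 30 °C and 37 °C, and adopt whichever temperature gives more activity per milligram. The larger harvest may be the poorer enzyme.
3. Produce both proteins at that temperature with the same strain, induction and columns. If one is scarce, grow more litres. The shared gene and temperature are the essential repair.
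4. Prepare each protein from several separate cultures, and compare the gap between proteins with the scatter between preparations. An excellent fit cannot reveal a bad batch.
5. Titrate active sites if possible, calculate kcat = Vmax/[active sites], and give the active fraction, [active sites]/[total enzyme].
6. If rates drop at high peptide concentrations, fit v = Vmax/(1 + Km/[S] + [S]/Ki). Should Km lie near Ki or the top concentration, lean on kcat/Km, although expression can shift that too.
7. Before building on the result, remake the pair at the other temperature and see whether their ratio holds.

I also told her that the evidence for this effect is narrow, and that misfolding is only its inferred cause. No correction factor can rescue her old numbers, but step 2 will show how sensitive her own parent is to temperature.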